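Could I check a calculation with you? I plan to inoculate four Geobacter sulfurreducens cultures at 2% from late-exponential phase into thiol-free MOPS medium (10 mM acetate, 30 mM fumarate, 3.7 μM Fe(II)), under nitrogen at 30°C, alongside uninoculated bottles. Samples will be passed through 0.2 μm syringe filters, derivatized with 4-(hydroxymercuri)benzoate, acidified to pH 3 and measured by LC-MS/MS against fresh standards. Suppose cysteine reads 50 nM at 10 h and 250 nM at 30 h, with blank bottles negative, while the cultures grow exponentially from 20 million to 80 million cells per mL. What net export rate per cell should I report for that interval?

Let's follow a cell through this interval. It has had ten hours to adjust to the transfer, it is warm and anoxic, and it doubles twice in twenty hours. Acetate and fumarate are supplied in millimolar amounts, and continued exponential growth suggests that nothing has yet run out. Its one abrupt experience is being caught on the syringe filter, so we should ask whether rupture there, or earlier lysis in the bottle, could supply the cysteine.

We need to explain a rise of 200 nM, or 200 pmol per mL. If we roughly allow a cell volume of 1 fL and a generous 1 mM free cysteine, each burst cell gives 1 amol. We would need 200 million burst cells per mL, well over twice the final population. Even 5% lysis would supply only about 2% of the rise. Proteins hold more cysteine, but they would need extensive digestion to register as the free amino acid, which is implausible on this scale in a healthy growing culture.

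Our cell may also take cysteine back up, and some released cysteine may oxidize or bind metals. Those losses would make gross export higher, but we are asking for net appearance in the medium, so the calculation stands.

For the denominator, we need the cell-hours accumulated during exponential growth. The growth rate is ln 4 divided by 20 h, or 0.0693 per hour. Dividing the increase of 60 million cells per mL by that rate gives 8.66 × 10^8 cell-hours per mL, equivalent to a mean density of 43 million per mL. Dividing 2 × 10^-10 mol per mL by those cell-hours, we should report a net export rate of about 2.3 × 10^-19 mol per cell per hour over 10–30 h. That is 0.23 amol per cell per hour, or about 39 molecules per cell per second.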